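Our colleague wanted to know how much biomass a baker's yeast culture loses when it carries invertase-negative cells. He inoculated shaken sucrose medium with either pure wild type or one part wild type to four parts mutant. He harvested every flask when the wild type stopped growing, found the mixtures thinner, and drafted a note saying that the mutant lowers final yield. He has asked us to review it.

Repeat the experiment with each mixture followed to its own plateau, across several starting ratios and sucrose concentrations. The present harvest time was set by the pure producer, so a mixture that is merely slow looks the same as one with a lower ceiling.

A real loss is plausible. Mutants consume the released sugars without paying for invertase, leaving less for new producers. In Bacillus living on protein, about 80% non-producers can prevent measurable growth altogether, even from behind a membrane. However, results vary between labs and organisms. Fungal mixtures can catch up days later or even outyield pure producers, so he must check his yeast directly.

He should calculate the starting fraction as mutant cells divided by all cells, counting each inoculum as density times volume. Fractions of 0, 0.2, 0.5 and 0.8 in identical flasks would make a useful series. Parallel glucose cultures will show whether both strains grow when invertase is unnecessary.

The revised note should report plateau biomass, time to plateau, and final mutant fraction divided by initial fraction, since mutants can gain share while yield falls.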